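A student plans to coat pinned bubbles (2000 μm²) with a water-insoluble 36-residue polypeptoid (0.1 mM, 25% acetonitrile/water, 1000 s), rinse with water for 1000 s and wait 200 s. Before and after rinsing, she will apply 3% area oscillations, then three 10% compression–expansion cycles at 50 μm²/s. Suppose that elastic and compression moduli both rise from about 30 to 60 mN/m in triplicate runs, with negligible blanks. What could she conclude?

Because each layer is measured twice, the first compressions could leave it stiffer and make the rinse appear responsible. Each stroke, however, removes only 200 μm² over 4 s, raising coverage by about 11% and surface pressure by roughly 3 mN/m before being reversed. Three such mild cycles are unlikely to double the modulus permanently, especially while acetonitrile keeps the chains relatively mobile. The initial 3% oscillations also precede any large compression and give the same 30 mN/m as the cycles, which argues against substantial hardening during measurement. Overlaying the first and third cycles would reveal any cumulative change.

The layer also ages by 1200 s between measurements. Slow rearrangement could contribute, but the layer has already had 1000 s to form, and rinsing removes its supply. Replacing a solvent with a nonsolvent is a much stronger change.

She can conclude that the polypeptoid remains adsorbed through rinsing and that the rinsed layer is about twice as stiff under both small oscillations and 10% compression. Stronger cohesion between chains after acetonitrile removal is the likeliest explanation, although the moduli alone do not identify the structural change.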